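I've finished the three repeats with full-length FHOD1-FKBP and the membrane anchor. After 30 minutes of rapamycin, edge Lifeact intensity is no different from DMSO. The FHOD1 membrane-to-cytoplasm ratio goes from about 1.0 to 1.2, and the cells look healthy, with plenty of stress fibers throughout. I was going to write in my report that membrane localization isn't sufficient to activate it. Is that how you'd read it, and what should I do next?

I wouldn't conclude that yet, because a ratio of 1.2 suggests little FHOD1 arrived, probably because actin holds it back. I'd write, "Rapamycin produced modest FHOD1 recruitment without a detectable change in edge Lifeact intensity."

1. Check whether FHOD1 sits on those stress fibers, since its N-terminal region binds them. Compare untransfected cells too, as extra fibers would suggest the fusion is already active.
2. Lower FHOD1 expression and use about threefold excess anchor DNA, with fluorescent FKBP alone as a recruitment control.
3. If only the control moves well, try freeing FHOD1 with 500 nM latrunculin A plus 1 µM rapamycin for 15 to 20 minutes (conditions may need tuning). Once it reaches the membrane, wash into rapamycin medium and immediately image actin regrowth, comparing with the same pulse and washout without rapamycin. Failing that, remove the N-terminal targeting region.
4. Recruit an active version lacking the DAD to test your readout, measuring stress fibers too, since FHOD1 bundles actin.

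If full-length FHOD1 then recruits strongly without effect while the active version works, your conclusion is justified under those conditions.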